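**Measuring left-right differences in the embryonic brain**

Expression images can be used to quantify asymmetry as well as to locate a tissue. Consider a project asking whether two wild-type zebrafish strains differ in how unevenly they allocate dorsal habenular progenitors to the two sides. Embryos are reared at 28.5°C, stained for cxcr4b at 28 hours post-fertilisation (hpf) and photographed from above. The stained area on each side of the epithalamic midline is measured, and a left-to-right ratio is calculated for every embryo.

Paired signals at this age arise chiefly from pineal projection neurons and can appear even in mutants without habenular progenitors. The habenulae contribute a few left-sided cells at most, so the ratio largely describes the pineal.

Make the measurement at about 36 hpf, checking that essentially all embryos of each strain show habenular expression. In dorsal confocal sections counterstained for HuC/D and nuclei, delineate the pineal anatomically, exclude it, and measure cxcr4b in each adjacent habenula. Confirm the identity of these territories with brn3a at 48 hpf, omitting the neighbouring tectum.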